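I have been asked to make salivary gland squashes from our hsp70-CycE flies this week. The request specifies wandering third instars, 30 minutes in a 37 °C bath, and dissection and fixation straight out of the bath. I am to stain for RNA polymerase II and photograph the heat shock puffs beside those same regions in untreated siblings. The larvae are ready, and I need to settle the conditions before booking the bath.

With this stock, I would drop to 35 °C if I needed nuclei to enter S phase together. After 37 °C they start at scattered times, probably because transcription recovers unevenly. But these glands are fixed as soon as heating ends. There is no recovery period, and I am measuring the heat shock response itself, which 37 °C produces strongly. I will keep the requested temperature and duration, fix promptly so that the puffs do not regress, and image both groups with identical settings.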